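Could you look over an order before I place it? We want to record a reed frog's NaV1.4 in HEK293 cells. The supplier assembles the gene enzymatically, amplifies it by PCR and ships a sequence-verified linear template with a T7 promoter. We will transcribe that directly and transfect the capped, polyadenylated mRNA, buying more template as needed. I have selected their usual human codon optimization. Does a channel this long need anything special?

Go ahead with the usual optimization. Special recoding matters when a sodium channel gene rearranges during growth in E. coli. In that case, standard optimization may not cure it, and making the DNA as different as possible while preserving the protein can help. Your template is made and used without ever entering bacteria, so that problem cannot arise. Confirm that the design encodes the right protein, check that the transcript is full length, and compare currents with those of mock-transfected cells. Revisit stability only if you later move the gene into a plasmid.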